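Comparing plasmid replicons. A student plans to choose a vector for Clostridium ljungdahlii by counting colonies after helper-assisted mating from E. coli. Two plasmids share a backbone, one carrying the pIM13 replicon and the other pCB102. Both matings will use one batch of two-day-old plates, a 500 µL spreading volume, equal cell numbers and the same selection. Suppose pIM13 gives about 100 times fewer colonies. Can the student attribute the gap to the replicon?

Yes. A colony count reflects both the plasmid and the conditions of the mating, so the first task is to ask which of them differs. In helper-assisted transfers into C. ljungdahlii, fresh plates and large spreading volumes each depress the count. Had one plasmid been mated in 100 µL on dry, two-week-old agar and the other in 1 mL on new agar, handling would have been mixed up with any effect of the replicon. The comparison would then need repeating under common conditions.

Here the plasmids share a plate batch, a volume, cell numbers and selection. The young plates apply to both matings, as does the amount of liquid, which leaves the replicon as the thing that differs. The size of the gap also makes sense, since pIM13 gives roughly a hundredfold fewer colonies than pCB102 in this organism.

There is no need to age a new batch of agar before interpreting the result. The student should report the difference as a replicon effect and choose pCB102 when the aim is to recover more colonies.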